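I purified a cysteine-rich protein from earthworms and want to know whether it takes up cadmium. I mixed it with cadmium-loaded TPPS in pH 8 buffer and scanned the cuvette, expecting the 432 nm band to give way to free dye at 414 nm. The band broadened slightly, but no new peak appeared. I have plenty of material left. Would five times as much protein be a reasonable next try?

More protein will probably make matters worse. Add 0.1% SDS instead. Protein can stick to the liberated dye and red-shift it, and with just 18 nm between the bands, that dye can pass for the cadmium complex. SDS suppresses the sticking. Until you include it, your result is inconclusive.

Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Wait for the 432 nm band, then add the SDS and roughly 0.05 mg/mL protein. Scan from 400 to 450 nm, looking for growth at 414 nm and a decline at 432 nm relative to reagent alone.

To see how much your protein interferes, compare cadmium-free dye alone and with protein, then repeat that pair in SDS. Starting from 0.1%, settle on the lowest level that keeps the maximum at 414 nm. EDTA added alongside your protein should also bring up this peak, whereas lysozyme alone should not.

Your protein is not guaranteed to stay folded in detergent. Whichever answer you get, check it by isothermal titration calorimetry, leaving out both SDS and TPPS.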